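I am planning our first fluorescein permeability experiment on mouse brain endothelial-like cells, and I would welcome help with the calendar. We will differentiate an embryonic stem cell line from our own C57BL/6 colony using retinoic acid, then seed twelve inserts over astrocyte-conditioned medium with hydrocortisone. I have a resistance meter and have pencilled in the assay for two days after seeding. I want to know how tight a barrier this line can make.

Mouse ES-derived brain endothelial-like cells can need a week to tighten. With ESC-D3 under one protocol, resistance is under half its plateau on day 3 and about 400 Ω·cm² by day 7. That pattern is not established for your line, so find its timing before trusting a day 2 result.

Use 10 µM all-trans retinoic acid in endothelial differentiation and afterwards on the inserts. Coat with 80 µg/mL collagen IV and 20 µg/mL fibronectin, which in ESC-D3 cultures gives about twice the resistance of laminin-511. Seed 1 × 10⁶ cells/cm² and replace the medium daily.

Read at least three inserts every day through day 11, subtracting a coated cell-free blank and multiplying by area. Test fluorescein on sister inserts on days 2 and 7. This will tell you when to assay, without explaining any delay.

If resistance peaks above 300 Ω·cm² by day 2 with little leakage, keep your pencilled date. If it flattens below 300, check retinoic acid, coating and seeding instead of extending the culture. If it climbs past 300 while leakage falls, assay on that plateau.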